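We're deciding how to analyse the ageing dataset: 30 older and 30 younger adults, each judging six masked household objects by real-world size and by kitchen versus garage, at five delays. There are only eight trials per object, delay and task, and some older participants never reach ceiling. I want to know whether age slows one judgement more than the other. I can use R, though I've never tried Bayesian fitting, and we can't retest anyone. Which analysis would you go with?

I'd fit one hierarchical psychometric model to the trial-level data in brms. Sharing information across people helps separate a low ceiling from slow processing, and the syntax resembles lme4.

- Model accuracy against log delay, with chance fixed at 0.5 and ceilings varying by age, task and person.
- Give log threshold an age by task interaction, with random participant and object effects, including task slopes. That interaction tests for disproportionate slowing.
- Let slopes vary by age and task, use weakly informative priors, and check that you can recover simulated effects.
- Plot errors by object and age. If the best-hidden objects share an answer, seeing nothing can favour that judgement. If so, check whether object thresholds shared across tasks, plus guessing biases, explain the interaction.

If brms proves troublesome, pool objects (48 trials per point), fit individuals in quickpsy with lapses free, and compare log threshold ratios between groups. Keep the low-ceiling participants, but flag curves still rising at the longest delay, whose thresholds will be uncertain.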